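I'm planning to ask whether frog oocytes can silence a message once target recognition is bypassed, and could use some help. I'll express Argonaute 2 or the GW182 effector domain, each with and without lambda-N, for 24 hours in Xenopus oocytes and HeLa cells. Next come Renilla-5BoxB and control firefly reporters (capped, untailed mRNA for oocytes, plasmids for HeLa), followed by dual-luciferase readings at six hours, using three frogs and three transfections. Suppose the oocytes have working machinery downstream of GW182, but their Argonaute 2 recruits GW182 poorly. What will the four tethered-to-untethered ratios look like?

Three ratios should be well below 1, while the ratio for Argonaute 2 in oocytes should be close to 1. As rough estimates of firefly-normalized Renilla, I would expect 0.2 to 0.5 for Argonaute 2 in HeLa, 0.1 to 0.3 for the GW182 domain in HeLa, 0.8 to 1 for Argonaute 2 in oocytes, and 0.2 to 0.5 for the GW182 domain in oocytes. The pattern is more predictable than the exact values.

Lambda-N places each protein on the BoxB sites without any need for a microRNA. Tethered Argonaute 2 still has to recruit GW182 to silence efficiently. It can do that in HeLa, but under your assumption it largely fails in oocytes. The tethered effector domain skips this step and recruits CCR4-NOT and its associated repressors directly, so it should work in both.

You might wonder whether the untailed reporter will make oocytes look poor at silencing, since the HeLa transcripts have tails and can also undergo deadenylation and decay. That would change the pattern only if GW182 needed a tail to act. However, CCR4-NOT also represses translation independently of deadenylation, through partners such as DDX6 and 4E-T, so a capped, untailed message remains responsive. Repression may be somewhat shallower than in HeLa, but both oocyte proteins are tested on the same reporter, so the missing tail would not explain why the effector domain works and Argonaute 2 does not.

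The proteins have had 24 hours to accumulate, so repression can begin as soon as the reporter appears, and a severalfold effect should be visible at six hours with three replicates. Your design should show that oocytes can silence a message when GW182 is delivered directly, with the weak link lying between Argonaute 2 and GW182.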